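The Ai65F mouse reporter is meant to map gene expression by fluorescing only where the recombinase Flp cuts out a stop signal. Yet vessels in the gut, bladder and trachea glow in animals with no Flp. The mechanism is unknown.

Pichia colony blots are meant to reveal methanol-induced secretion. A strong secretor, however, can stain fully without methanol, probably because its promoter is partly active and the accumulating protein saturates the stain. In both cases, a state labelled "off" gives a convincing positive.

**Exercise**

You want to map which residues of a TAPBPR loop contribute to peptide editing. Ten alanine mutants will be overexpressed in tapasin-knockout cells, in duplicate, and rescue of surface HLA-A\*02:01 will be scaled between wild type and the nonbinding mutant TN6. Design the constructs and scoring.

**Solution**

The bottom of this scale is assumed to be inactive, and any activity it retains will pass for background. TN6 stands where the Flp-free mouse and methanol-free plate stood. If it reads high, so may editing-defective mutants, and important residues will seem unnecessary.

The parallels cannot supply the fix, which is particular to TAPBPR. Despite losing binding to folded MHC-I, natively anchored TN6 rescues well, probably as a chaperone for nascent molecules. An anchor that permits surface delivery makes rescue TN6-sensitive. Build every luminal domain onto the HLA-G transmembrane domain, include empty vector, and calculate (mutant − vector)/(wild type − vector). Check total and surface TAPBPR, and interpret the scan only if chimeric TN6 scores near zero. Because a loop mutant may still bind folded MHC-I and rescue while editing poorly, also test the mutants by peptide exchange with purified ectodomains, including those that rescue normally.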